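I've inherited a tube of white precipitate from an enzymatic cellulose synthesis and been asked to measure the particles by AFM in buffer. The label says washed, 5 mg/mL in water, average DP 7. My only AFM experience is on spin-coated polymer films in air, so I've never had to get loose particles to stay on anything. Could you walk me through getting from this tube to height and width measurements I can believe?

I'd dry the particles onto mica, find them in air, then add buffer. Expect thin platelets, roughly 3 to 5 nm thick at DP 7. Avoid graphite, where some cello-oligomers look soft and round despite a plausible height.

- Resuspend by pipetting and dilute in water to 4, 0.05 and 0.005 mg/mL. Sonicate only briefly if clumps persist, since plates can break.
- Dry 60 µL of the strongest on 1 cm² of freshly cleaved mica for 16 hours, then rinse with water and gently blow dry. This suits p-nitrophenyl-labelled chains, but yours may differ, so also dry 20 µL of each weaker dilution. Tap in air at 5 to 10 µm scan size and pick the sample with separated particles.
- Add filtered buffer, such as 50 mM sodium acetate at pH 5.0, rinse gently and allow 20 minutes to settle. Realign the laser and use a roughly 0.1 N/m probe at 1 Hz, in gentle tapping or PeakForce at 100 to 200 pN.
- If particles lift off, pretreat mica with 0.01% poly-L-lysine for five minutes and rinse. To check for drying artefacts, try adsorbing onto this for 20 minutes and keeping it wet. Image a buffer-only blank too.
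- Mask particles before flattening, then measure 50 to 100 isolated ones across several areas and two preparations. Take heights against adjacent substrate, treating multiples of the thinnest as probable stacks.

Trust the heights if trace and retrace agree and a small force increase changes nothing, and check Z against a step standard. State the surface and any drying, and report widths at half height as upper limits, because the tip adds roughly 10 to 20 nm.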